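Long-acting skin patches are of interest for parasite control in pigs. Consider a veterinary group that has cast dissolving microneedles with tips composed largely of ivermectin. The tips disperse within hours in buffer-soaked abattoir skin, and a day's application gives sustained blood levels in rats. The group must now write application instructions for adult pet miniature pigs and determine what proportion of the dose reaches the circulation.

The customary approach is to retain the rat application time and allow a little for poorer insertion, but this assumes that tips separate equally fast in every skin. Tips dominated by poorly soluble drug can need days in a living pig, plausibly because its thick skin does not sweat under a dressing. Removing the patch too soon withdraws the tips, and an extra day may make the difference between negligible and substantial delivery. Excised skin is therefore suited to screening, while timing must be determined in the living target animal.

Begin by testing the finished patch and dressing for 24 hours, 48 hours and a longer interval. If a separate pilot is impractical, build these groups into the main experiment. The plasma assay should accommodate delivery ranging from under one percent to somewhat over half the load.

At removal, inspect the needles microscopically and measure drug in the patch, dressing and skin wipes. Surviving tips with a large residue are grounds for trying longer wear. Where possible, image insertion in the animal, since shallow entry produces similar findings.

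Collect plasma immediately before removal, frequently just afterward, daily for a week and weekly thereafter. A rapid disappearance points to little depot. Even successful deposition may give much shorter coverage than in rats.

Obtain the absorbed fraction by deconvolution against intravenous data in pigs, or from areas under the plasma curves (AUC):

F = (patch AUC / loaded dose) / (intravenous AUC / intravenous dose).

Assay skin from the application site for unabsorbed drug. The amount missing from the patch is only an upper limit and can greatly exceed absorption.

The instructions should specify the shortest well-tolerated wear that leaves no tips, brings residual drug to a plateau and sustains exposure after removal. Experience with such formulations is limited, and soluble drugs or quickly separating tips may need less time, so each product requires its own check.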